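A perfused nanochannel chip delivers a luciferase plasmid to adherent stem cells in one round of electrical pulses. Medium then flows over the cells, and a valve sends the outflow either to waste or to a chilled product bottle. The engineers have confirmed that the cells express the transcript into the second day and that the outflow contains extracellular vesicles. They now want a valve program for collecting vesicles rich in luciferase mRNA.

Begin with what reaches the bottle. At flow rate Q, a fraction lasting Δt contains N = QΔt·n vesicles and M = QΔt·m transcripts, where n and m are the concentrations of vesicles and vesicle-borne copies. The bottle accumulates ΣM copies at ΣM/ΣN copies per vesicle. Neither quantity follows from n alone or from the RNA left inside the cells.

Opening the valve late would make sense if m lagged far behind expression. Yet exported mRNA can be greatest at around 8 hours, just when cellular mRNA is, and already be falling when particle output tops out at around 12. An overnight diversion to waste could discard the best product.

To find the terms of the sums, collect consecutive 4-hour fractions from the pulse through hour 32, correcting for transit through the tubing. After size exclusion, obtain N by particle counting and M by calibrated RT-qPCR, with DNase treatment and controls omitting reverse transcriptase. Program collection from the start until fractions raise ΣN with little gain in ΣM. Sixteen hours is only a provisional cutoff, because the timing is not established across devices.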